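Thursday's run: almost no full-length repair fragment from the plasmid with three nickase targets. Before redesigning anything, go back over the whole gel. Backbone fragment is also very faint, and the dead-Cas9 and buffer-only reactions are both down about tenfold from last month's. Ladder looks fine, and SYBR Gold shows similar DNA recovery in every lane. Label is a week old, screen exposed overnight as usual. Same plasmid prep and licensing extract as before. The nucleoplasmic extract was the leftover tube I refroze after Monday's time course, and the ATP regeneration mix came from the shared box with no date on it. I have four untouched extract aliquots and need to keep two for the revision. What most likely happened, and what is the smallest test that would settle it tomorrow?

The refrozen nucleoplasmic extract most likely lost activity. The buffer-only and dead-Cas9 controls fell too, and DNA recovery was even, so the plasmid was there but barely replicated. The undated ATP mix is the second suspect, since ATP, phosphocreatine and creatine kinase all suffer with repeated thawing. Week-old phosphorus-32 has lost only about 30% of its activity, nowhere near tenfold. Thursday's run says nothing about repair, so don't redesign the plasmid.

Tomorrow, thaw one untouched aliquot and make fresh ATP mix. Using undamaged plasmid, run two minimum-volume reactions with that extract, one with fresh mix and one with the shared mix. License them separately so that each sees only its own mix throughout. If any refrozen extract remains, add a third reaction using it with fresh mix. Keep the label and licensing extract the same, sample at 30 and 60 minutes, and expose as usual.

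If both fresh-extract reactions return to last month's level, the refrozen tube was the problem, and a weak third reaction confirms it. If only the one with fresh mix works, the shared mix is bad and should go.

If both are weak, don't thaw another aliquot. Spot a known amount of label and image it on your usual screen and a second one to check the label and detection. If those are fine, suspect the licensing extract and try another tube or batch next.

To get more from the thaw, have nickase and dead-Cas9 templates ready and run them alongside with fresh mix, volume permitting. If the control recovers, you have your repeat as well, with one spare aliquot beyond the two for the revision. Only a target fragment that is still low relative to a healthy backbone signal would justify rethinking the substrate. When you next make extract, freeze it in single-experiment volumes.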